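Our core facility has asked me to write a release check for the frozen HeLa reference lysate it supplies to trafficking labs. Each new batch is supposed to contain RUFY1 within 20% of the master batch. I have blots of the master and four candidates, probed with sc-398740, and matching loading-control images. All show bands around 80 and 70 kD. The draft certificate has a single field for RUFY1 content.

A quick sum could pass a bad batch. The 70 kD band looks like short RUFY1, but with this antibody in HeLa it resists knockdown and is non-specific. If it holds steady at half the master's signal, a 30% shortfall would appear as 15%.

I will therefore measure only the 80 kD band, subtract clear background, correct for loading, and divide by the master's value. The certificate must specify long-isoform content instead of total RUFY1. Since the evidence is modest, I will verify each antibody lot against RUFY1-depleted lysate.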